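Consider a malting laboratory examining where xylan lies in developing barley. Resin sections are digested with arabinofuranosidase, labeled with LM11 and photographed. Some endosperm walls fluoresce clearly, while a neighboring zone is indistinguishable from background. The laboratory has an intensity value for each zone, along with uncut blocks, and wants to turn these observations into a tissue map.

Fluorescence requires both a polymer and access to it. Schematically, the background-corrected signal in region r is

S(r) = k × X(r) × A(r),

where k describes detection, X is xylan content and A is the accessible fraction. Thus S near zero can mean that either X or A is near zero.

Arabinofuranosidase raises A where arabinose is the obstacle. Wherever another obstacle remains, A stays small, and the image acquires a false boundary. This happens beneath the oat aleurone, where alkali restores binding, probably through deacetylation. To distinguish the possibilities, we must therefore raise A by that second route while holding k constant.

Accordingly, swell adjacent sections for 30 minutes with 2 M urea, wash, and apply buffer, enzyme or NaOH. Begin at 0.1 M NaOH for 30–60 minutes at room temperature, and select the mildest nondestructive condition where S stops rising. Wash until neutral, block, label and image identically. Map from the alkali sections, confirming that xylanase and competition with wheat arabinoxylan each eliminate S.

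A plateau does not establish A = 1, so S cannot quantify X. The supporting evidence is qualitative and comes from oat, so this comparison must decide whether barley behaves similarly.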